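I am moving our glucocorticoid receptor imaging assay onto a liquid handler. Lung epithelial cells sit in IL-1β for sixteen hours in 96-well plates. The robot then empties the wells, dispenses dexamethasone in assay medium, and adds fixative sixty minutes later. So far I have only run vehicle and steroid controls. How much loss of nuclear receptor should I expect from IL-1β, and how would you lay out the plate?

Add a second reservoir containing dexamethasone plus IL-1β at the overnight concentration. Dispense from each reservoir into both cytokine-treated and untreated columns. Emptying the wells ends the exposure, and sixteen hours of pretreatment may leave no detectable deficit after one cytokine-free hour. Your present program should therefore give about 100% of the steroid-only nuclear signal, as should cytokine given only with the steroid. Expect about 70% where IL-1β spans both periods. These values derive from just one cell line, so check them on this layout before setting acceptance limits.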